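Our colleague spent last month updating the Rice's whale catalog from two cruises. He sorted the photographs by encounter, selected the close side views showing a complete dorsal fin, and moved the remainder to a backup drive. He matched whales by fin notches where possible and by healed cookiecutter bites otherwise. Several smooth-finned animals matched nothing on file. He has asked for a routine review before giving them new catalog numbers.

Selecting complete side views is standard for fin matching, but it may have removed his best pictures of the bites. These scars are indentations, and an approaching or departing view can reveal relief that looks flat from abeam. Some of his new whales could already be cataloged.

Before assigning numbers, he should reopen the backup and restore every frame with discernible fin or body detail, regardless of heading, range, or cropping. Within each surfacing, he should pick each whale's best image per body region, side, and angle.

He should then judge scar images solely on focus and contrast. Angle and fin visibility belong in a second rating, used only for fins. Logging view, mark type, location, and scar count will make the restored images searchable.

Finally, he and another examiner should retry the unmatched animals, accepting only agreed matches with multiple marks, including a conspicuous one. Any available genotypes should be checked. Nobody has quantified the gain from oblique frames, so he should record how many confirmed matches depend on them.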